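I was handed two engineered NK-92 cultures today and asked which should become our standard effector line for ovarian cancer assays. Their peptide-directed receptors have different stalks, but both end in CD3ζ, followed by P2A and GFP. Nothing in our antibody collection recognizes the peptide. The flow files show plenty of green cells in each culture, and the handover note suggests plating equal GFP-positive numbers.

GFP tells me these cells were transduced, but either receptor could still be nearly absent, and I would wrongly blame its stalk for weak killing. I'll first run a reducing western for cytoplasmic CD3ζ alongside parental cells, looking for an extra band above the native 16 kDa chain. Dividing that signal by the loading control and GFP-positive fraction roughly compares expression, though not surface display. If the values are similar, I'll match by GFP. If one band barely appears, I'll sequence that plasmid and retest without GFP before judging the design.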